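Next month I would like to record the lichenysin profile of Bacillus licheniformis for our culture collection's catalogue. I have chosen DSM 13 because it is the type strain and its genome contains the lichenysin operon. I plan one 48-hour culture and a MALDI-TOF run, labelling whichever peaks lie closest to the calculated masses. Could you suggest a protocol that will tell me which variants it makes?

Carrying a lipopeptide operon does not guarantee a detectable product, and DSM 13 shows no lichenysin by MALDI-TOF although other strains of its species do. I suspect the operon goes unexpressed. Picking the nearest masses would put false assignments in your catalogue, and a lone culture cannot tell you whether missing peaks reflect the strain or your technique.

The essential addition is a B. licheniformis strain with chemically demonstrated lichenysin production. Another strain chosen from its genome will not do.

Inoculate the two side by side in the same batch of Landy medium, or tryptic soy broth, at 30°C. Replace the single harvest with samples at 24 and 72 hours, taking cells and supernatant from the same flasks. For the surface extract, give one loop of cells 15 minutes on the vortexer in 50 μl of 50% acetonitrile plus 0.1% trifluoroacetic acid, then pellet them. Run each extract and supernatant separately, using cyano-hydroxycinnamic acid as matrix, positive reflector mode and a range of m/z 400–3500. Accept an assignment only when its fragments support it.

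The producer should show lichenysin in both fractions. That expectation is specific to the compound, so if you later catalogue B. pumilus, judge its pumilacidins from the surface extract. Supernatant signals at m/z 883.4, 905.4 and 921.4 point to bacillibactin, a siderophore that appears independently of lipopeptides.

If neither strain gives lichenysin, check the growth and measurement steps. Once the producer gives it and DSM 13 does not, leave the protocol alone and verify your DSM 13 stock's species by protein fingerprinting. Catalogue that strain with its observed compounds and "lichenysin not detected under these conditions", and publish the variant profile under the producer's own strain number.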